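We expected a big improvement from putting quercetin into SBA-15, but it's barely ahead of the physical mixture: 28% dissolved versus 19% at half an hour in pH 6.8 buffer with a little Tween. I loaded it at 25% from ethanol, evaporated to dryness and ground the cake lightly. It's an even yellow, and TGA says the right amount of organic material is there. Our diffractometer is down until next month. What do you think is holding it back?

Most likely, much of the quercetin crystallised outside the pores. It is only modestly soluble in ethanol, so it can precipitate while plenty of liquid remains. Neither the even colour nor TGA tells you where it is.

1. Check for external crystals first, using polarised light microscopy with the physical mixture as your comparison. Plentiful birefringent particles would support this. DSC is less helpful because quercetin decomposes near its melting point. If you evaporated cool under vacuum, try one batch at ethanol's atmospheric boiling point, with vacuum only for final drying. Hot solvent may keep quercetin dissolved while it enters the pores, but compare release and check for degradation by HPLC. Otherwise, reload at 10–15% on dried silica, adding a fully dissolved solution in portions no larger than the pore volume and drying between them. Acetone is worth trying to reduce the number of additions.
2. The medium may be saturating, which would make both samples look alike. Repeat with a fifth of the dose, sampling at 2, 5, 10 and 30 minutes. A much higher percentage points to a solubility limit, while an early peak and fall suggests precipitation. Use more surfactant for sink conditions, or about 0.1% HPMC to sustain supersaturation.
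3. Dissolved quercetin may be lost to oxidation or your filter. Run a known solution through the whole test. If recovery is low, centrifuge instead, protect from light and acidify samples immediately.

If 10% loading still disappoints, check the bare silica's pore volume by nitrogen sorption, then consider a PVP dispersion. Keep some of this batch dry for diffraction next month.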